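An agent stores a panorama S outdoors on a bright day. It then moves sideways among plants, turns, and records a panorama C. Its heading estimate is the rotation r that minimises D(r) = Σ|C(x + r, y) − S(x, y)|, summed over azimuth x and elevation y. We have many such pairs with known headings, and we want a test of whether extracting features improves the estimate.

The natural first test compares features with raw intensities. Consider, however, what enters D. Let sky have brightness B and vegetation roughly V. If N(r) pixels pair sky with vegetation, then

D(r) ≈ N(r)|B − V| + T(r),

where T sums the differences within terrain. When |B − V| is large, minimising D mostly means aligning silhouettes. A small sideways step s shifts an object at distance d by up to about s/d radians, so large, nearby silhouettes are poor guides.

Edges and wavelet details respond to local differences, and uniform sky gives B − B = 0. They therefore remove sky as well as extracting features.

To separate those effects, set sky pixels to zero in S and C and retain everything else. The first term becomes N(r)V, which is smaller provided V < B/2, so check that in your images. An encoding earns credit only by tolerating more displacement than this baseline. At 1°/px, the baseline can match edges and overtake wavelets, though the algebra guarantees no ranking.

Finally, distant plants subtend small angles, so their stable signal lies in fine coefficients. Test at 0.5, 1, 2 and 4°/px, expecting downsampling to erode any wavelet benefit.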